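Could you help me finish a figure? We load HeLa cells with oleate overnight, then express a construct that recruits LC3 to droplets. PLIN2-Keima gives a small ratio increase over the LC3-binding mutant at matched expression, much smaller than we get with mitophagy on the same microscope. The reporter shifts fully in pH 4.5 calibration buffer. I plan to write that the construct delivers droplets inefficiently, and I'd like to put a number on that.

Your small shift comes from lysosomes being force-fed lipid, a cargo that can weaken their acidification. Efficient delivery into mildly acidic compartments could look just like this, and calibration buffer overrides the very pH difference at issue.

First, repeat the live imaging for both constructs with spectrally separated LAMP1 and neutral lipid labels. Classify droplets as enclosed or free through the z-stack, regardless of their Keima ratio.

Next, set a shared I560/I440 cutoff at the 99th percentile of neutralized droplets. Separately for each construct, find the proportion above it for enclosed (s), free (b), and total (p) droplets. Plot (p − b)/(s − b) alongside the full ratio distributions, or use enclosure counts if s barely exceeds b. A clamp series from pH 4.5 to 7.5 will let you estimate the pH around enclosed droplets.

Finally, stain unpermeabilized cells for LAMP1 and assay cellular and released triglyceride after six serum-free hours. If surface staining and release both rise, test whether TRPML1 knockout removes the extra secretion. With exocytosis, even your corrected figure understates total delivery.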